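It is easy to misread host RNA in a purified band of virus shells as packaged material, particularly if it survives an RNA-digesting enzyme. However, some cellular RNA reaches the same position and survives the same treatment with no shells present. Packaging is consequently overestimated.

Extracts of neuromelanin, a poorly soluble brain pigment, invite a related mistake. Trace compounds carried on the pellet produce conspicuous spectral peaks, which are assigned to the pigment until further extractions wash them away. Neither preparation distinguishes a constituent from a companion.

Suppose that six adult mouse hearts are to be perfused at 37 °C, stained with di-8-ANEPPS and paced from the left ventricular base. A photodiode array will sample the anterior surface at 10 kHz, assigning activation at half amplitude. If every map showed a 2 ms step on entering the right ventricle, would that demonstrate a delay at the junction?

The step would fall just where the wall becomes thin enough to transmit a companion signal. The optical trace corresponds to the band or extract, and its stray ingredient is probably septal fluorescence. Under this pacing, right ventricular upstrokes often acquire a second, slower phase, which increases their height and delays the midpoint by about 2 ms. All six steps could therefore be artifact.

Unlike a contaminant on a pellet, the septum must stay in place. Map upstroke shapes from minimally filtered data, and see whether two-phase traces begin at the step. Retime the entire field by the peak Savitzky–Golay derivative, confirming that it lies on the first phase. A step that shrinks to 1 ms may still be false, because retiming only roughly halves the error. Establishing a junctional delay requires unipolar electrograms on both sides.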